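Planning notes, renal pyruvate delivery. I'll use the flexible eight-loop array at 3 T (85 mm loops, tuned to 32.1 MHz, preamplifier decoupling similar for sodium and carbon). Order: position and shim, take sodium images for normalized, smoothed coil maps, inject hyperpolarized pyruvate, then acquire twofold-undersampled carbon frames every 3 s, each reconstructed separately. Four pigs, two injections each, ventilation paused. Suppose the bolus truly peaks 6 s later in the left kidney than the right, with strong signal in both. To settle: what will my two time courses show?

I'm borrowing a reconstruction developed for proton imaging, where the coil maps come from the same nucleus as the images. It assumes that calibration and imaging share the same receive fields, that there is calibration signal wherever I need to unfold, and that nothing moves in between. Sodium is abundant in kidneys and present in blood and surrounding tissue, so smoothed maps should have adequate support, even with reception off the tuned frequency. Leaving the array in place and pausing ventilation takes care of the geometry.

My main question is whether sodium maps describe carbon reception. Sodium resonates at about 33.8 MHz here, only 5% above carbon. At both frequencies, the wavelength in tissue is roughly a metre, so the field of an 85 mm loop is set mostly by its geometry. The patterns could diverge if the loops coupled differently at the two frequencies, but my preamplifier decoupling is similar for both. Channel gain and phase offsets are worth checking against the carbon data, although any remaining error would be fixed in time. It could scale one kidney's signal or leak a little signal between aliased locations. To erase a 6 s lag, that leakage would have to rival the kidney's own signal, which is unlikely with strong signal on both sides and only twofold undersampling on eight loops.

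I also wonder whether the sampling could blur the delay, since hyperpolarized signal, unlike proton signal, does not recover. Relaxation and excitation losses can pull both apparent peaks earlier, but they act similarly on the two sides. Each frame is reconstructed separately, so there is no temporal sharing to drag the curves together.

I expect two clear bolus curves, with the left kidney peaking about two frames, or 6 s, after the right, consistently across pigs and injections. Individual estimates may be off by up to about a frame, and the left peak may be lower because its pyruvate has had longer to relax.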